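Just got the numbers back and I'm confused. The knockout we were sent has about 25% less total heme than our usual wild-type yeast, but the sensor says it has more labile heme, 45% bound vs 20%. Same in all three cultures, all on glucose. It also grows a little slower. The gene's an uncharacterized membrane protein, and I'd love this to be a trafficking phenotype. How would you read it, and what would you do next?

My first suspicion is a strain background difference at HAP1, since you're comparing a knockout from elsewhere with your own wild type. The numbers themselves aren't contradictory. Labile heme is a small fraction of the total, so it can rise while the total falls. S288C derivatives, including the standard deletion collection, have a defective HAP1, whereas W303 doesn't. Losing Hap1 lowers total heme and raises labile heme, probably in large part because cells make less cytosolic catalase to remove the peroxide that mobilizes heme. Three cultures of one isolate would all share that difference. Check both pedigrees and test for the Ty1 insertion in HAP1 by PCR. If only the knockout has it, that could explain both heme results, though not necessarily the slow growth.

Next most likely is a respiratory defect. Cells that have lost mitochondrial DNA grow somewhat slowly on glucose and lack assembled respiratory complexes, which could lower total heme and leave more available to the sensor. Streak both strains on YPD and YP glycerol today, and give them three or four days at 30 °C. If the knockout fails on glycerol, check its mitochondrial DNA with DAPI or qPCR. The loss could be incidental or caused by the deletion.

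Also make sure 45% and 20% came from limits measured separately in each strain. Harvest both at the same mid-log density, subtract sensor-free cells, and compare red fluorescence, since different sensor expression can distort occupancy. A heme-insensitive sensor control will reveal pH or maturation effects.

The decisive experiment is to get the sender's parent strain, confirm the deletion by PCR, and put the gene back on a CEN plasmid under its own promoter, alongside empty vector. Meanwhile, remake the deletion in your own background and test three independent isolates. That matters because adding the gene back won't restore lost mitochondrial DNA. Include a rho-zero version of the parent to see whether respiratory loss alone reproduces the pattern.

If the phenotype follows the gene in HAP1-matched strains and isn't explained by respiration, trafficking becomes a reasonable hypothesis. I'd then localize the protein, compare cytosolic, nuclear and mitochondrial sensors, and measure catalase activity, since low catalase can itself raise occupancy. Heme accumulating in one compartment while another compartment or a client enzyme goes short would be much stronger evidence.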